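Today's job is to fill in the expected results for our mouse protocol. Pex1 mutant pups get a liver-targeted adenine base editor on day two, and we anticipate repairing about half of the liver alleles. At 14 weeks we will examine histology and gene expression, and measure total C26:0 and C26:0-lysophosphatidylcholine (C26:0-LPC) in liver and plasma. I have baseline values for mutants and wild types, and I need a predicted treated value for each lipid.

I am tempted to enter wild-type values throughout, but these assays sample different pools. Total C26:0 sums chains released by hydrolysis. LPC is a minor species shaped by remodeling, clearance and perhaps supply from unedited tissues.

I will enter nearly wild type for liver total C26:0, a mild drop for plasma total C26:0, and the untreated value for C26:0-LPC in both liver and plasma, even with normal histology and expression. The mechanism is unsettled and the evidence comes from one model, so I will check by splitting each liver between both assays.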